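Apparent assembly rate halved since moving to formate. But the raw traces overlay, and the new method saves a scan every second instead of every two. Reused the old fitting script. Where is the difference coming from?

The difference is almost certainly in the script's time axis. If it still assumes two seconds per scan, it treats a point collected at 60 seconds as though it came at 120. That stretches the curve twofold and halves the fitted rate, exactly as you see. Traces that overlay against real time mean formate hasn't measurably changed the kinetics.

Look for a hard-coded interval, or a fit against scan number with a later conversion to seconds. A rate reported per scan would halve in the same way. Set the interval to one second and refit the formate data, and the old rate should return. For a quick confirmation, feed every second scan into the unchanged script, which should do the same thing.

The lasting fix is to read the actual timestamps from each file, since real scan spacing can differ from the nominal setting. Also check anything else defined in scans, such as smoothing windows, fitting ranges and the offset for mixing dead time. Fitted lags and half-times will have doubled too, so refit everything collected with the new method.

If the script already uses timestamps, check that your overlay is plotted in seconds, then fit both runs over the same time window with the same baseline and plateau constraints. You shouldn't need to repeat the experiment.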